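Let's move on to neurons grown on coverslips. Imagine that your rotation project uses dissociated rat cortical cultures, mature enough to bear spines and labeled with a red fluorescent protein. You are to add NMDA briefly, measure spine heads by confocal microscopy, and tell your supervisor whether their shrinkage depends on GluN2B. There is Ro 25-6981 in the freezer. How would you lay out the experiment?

Put conantokin-G beside Ro 25-6981 and vehicle, on interleaved coverslips from the same plating. Why pay for a second inhibitor? Because in acute hippocampal slices from juvenile mice, the two give opposite answers. Ro 25-6981 can remove half the receptor current, and the spines shrink anyway. Conantokin-G, which competes for glutamate's place on GluN2B, stops most of the shrinkage, and gene deletion agrees with it. In those slices the subunit signals through its tail even when no ions flow, so a weakened current tells you little about the spine.

We can't assume that your cortical cultures behave alike, so borrow the slice conditions as a first attempt. Use 2 µM conantokin-G and 30 µM Ro 25-6981, each present from 40 minutes before imaging until you finish. Take a baseline, give 3 minutes of 20 µM NMDA, and watch the same spines for an hour.

Should conantokin-G alone protect them, your answer hinges on the inhibitor. In that case, show your supervisor both results and keep GluN2B in your hypothesis.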